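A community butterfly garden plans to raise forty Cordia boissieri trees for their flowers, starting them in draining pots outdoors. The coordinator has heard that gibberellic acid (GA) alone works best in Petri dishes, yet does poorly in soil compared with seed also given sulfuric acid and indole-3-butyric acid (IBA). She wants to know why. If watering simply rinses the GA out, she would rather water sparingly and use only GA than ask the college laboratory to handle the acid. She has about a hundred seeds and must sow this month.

**1. Why does the best treatment in dishes fall behind in pots?**

The cause has not been established. Watering may carry GA away unless acid has made the stony endocarp more porous. Alternatively, heating and drying outdoors may crack endocarps that acid has weakened. It is also possible that IBA powder encourages mold in wet dishes, making the combination look worse there.

**2. Should she water less and use only GA?**

No. That would stake her seed on one unconfirmed explanation. With regular watering outdoors, GA alone gives roughly one seedling per ten seeds, with no clear advantage over doing nothing, whereas all three treatments give roughly one per two. Her lot may differ, but the sensible planning figures are ten seedlings against fifty.

To justify a shortcut, she would need to start untreated, GA, acid-plus-GA and fully treated groups at the same time in dishes and garden pots, about 70 seeds each. Acid plus GA equaling the full treatment in pots would let her omit IBA, and GA equaling it would let her omit the acid as well. Dishes would serve for that lot if both settings ranked the groups alike, and otherwise the pots would decide. No germination anywhere would call for a viability test. She has neither the seed nor the time for this, so she should use all three.

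**3. How should she prepare and sow the seed?**

She should have the laboratory coat it with 95% sulfuric acid for 120 minutes, unstirred, then neutralize it in an agricultural lime bath, wash it and dry it. Next comes a 24-hour soak in 100 mg/L GA3 at room temperature, stirred twice. Once drained and dried, the seed is coated with powder containing 3% IBA by mass. Acid goes first because it would destroy the hormones, and powder last because soaking would remove it.

She should then sow one seed per pot in full sun, water every two days, expect shoots in about a month and keep counting for at least two months.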